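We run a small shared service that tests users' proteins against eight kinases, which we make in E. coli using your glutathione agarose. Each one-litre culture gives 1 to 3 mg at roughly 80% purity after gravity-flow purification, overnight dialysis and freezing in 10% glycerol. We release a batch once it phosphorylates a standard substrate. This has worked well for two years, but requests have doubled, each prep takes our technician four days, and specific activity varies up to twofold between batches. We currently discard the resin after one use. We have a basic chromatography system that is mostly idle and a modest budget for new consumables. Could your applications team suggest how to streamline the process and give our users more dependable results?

We suggest making fewer, larger batches and releasing them on measured specific activity. Your purity is generally adequate, so extra polishing is a lower priority.

Grow four to six litres per kinase and freeze the pellets ahead of time. Put your idle system to work with a 5 ml glutathione column, loading clarified lysate at 0.5 to 1 ml/min because GST binds slowly. Wash, then elute with 10 to 20 mM reduced glutathione in 50 mM Tris and 150 mM NaCl, adjusted to pH 8.0 after adding the glutathione. Replace dialysis with a desalting column, and pellet to freezer should take one day. Parallel gravity columns are better when several kinases are needed at once.

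The resin can usually be reused several times. Clean it with two column volumes of 6 M guanidine hydrochloride, rinse immediately and store in 20% ethanol. Dedicate a column to each kinase, since carryover could give users false positives.

Standardise induction and harvest conditions, which affect autophosphorylation, and store snap-frozen, single-use aliquots at −80 °C with 10% glycerol and 1 mM DTT. Assay each batch in the linear range against a retained reference, accepting perhaps 80 to 120%, and dose by activity units. If a kinase still varies, try preincubation with MgATP or its upstream activator. Include standard substrate, kinase-only and substrate-only controls in every user run.

A GST fusion can pass these controls yet phosphorylate a protein that the untagged kinase does not, though how often is unknown. Keep some cleaved or His-tagged enzyme and retest hits beside the fusion, running the standard substrate with both. Until confirmed, report hits as phosphorylation by the GST-fusion preparation.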